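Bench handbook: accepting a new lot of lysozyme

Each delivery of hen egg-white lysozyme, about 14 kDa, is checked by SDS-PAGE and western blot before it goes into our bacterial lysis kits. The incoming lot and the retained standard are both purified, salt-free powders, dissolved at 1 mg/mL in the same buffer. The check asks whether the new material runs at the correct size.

Small proteins can run slowly in whole-cell lysate, which calls for a standard mixed into matching lysate. These samples are both pure and share a buffer, so compare them directly.

1. Reduce and heat equal amounts identically, because uneven preparation can alter migration.
2. Run them in adjacent lanes beside a ladder, to limit distortion across the gel.
3. Pass the size check if the bands align near 14 kDa.
4. Repeat any mismatch and hold the lot if it persists, since that suggests the material itself differs.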